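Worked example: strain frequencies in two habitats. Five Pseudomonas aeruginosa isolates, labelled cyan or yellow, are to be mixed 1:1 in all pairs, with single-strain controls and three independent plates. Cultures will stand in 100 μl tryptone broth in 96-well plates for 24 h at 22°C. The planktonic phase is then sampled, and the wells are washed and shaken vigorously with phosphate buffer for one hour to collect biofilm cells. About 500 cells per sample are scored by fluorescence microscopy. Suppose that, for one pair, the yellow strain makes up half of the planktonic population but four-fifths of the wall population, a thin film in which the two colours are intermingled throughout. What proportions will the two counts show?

Counting a suspension works best for free, evenly mixed cells, each with the same chance of reaching the slide. The planktonic sample is close to that ideal. Pseudomonas on a wall is held by matrix, and shaking in buffer will leave some behind, so the question is whether the released cells are representative.

That could fail in a thick, layered biofilm, where one strain covers the other, or where strains form separate patches of different strength. Here the film is thin and the colours are intermingled throughout. Both experience the same shear and share the surrounding matrix, so detached material should carry about the same mixture as the material left behind. Yellow would have to be released half as efficiently as cyan to bring 80% down to 67%, and a quarter as efficiently to bring it to 50%. Nothing in this structure suggests such a difference. Incomplete recovery should mainly reduce the number of cells collected.

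Residual planktonic cells could also pull the wall count towards half, but they would have to make up a third of the recovered sample just to lower it to 70%. Proper washing should keep them well below that. An hour in nutrient-free buffer also offers little opportunity for either strain to outgrow the other.

You should see about 50% yellow in the planktonic count and about 80% yellow in the biofilm count, or roughly 250 and 400 of the 500 cells scored. Counting error alone gives approximately four percentage points either way at 95% confidence, somewhat more if cells remain clumped. The yellow strain's enrichment on the wall should be clear.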